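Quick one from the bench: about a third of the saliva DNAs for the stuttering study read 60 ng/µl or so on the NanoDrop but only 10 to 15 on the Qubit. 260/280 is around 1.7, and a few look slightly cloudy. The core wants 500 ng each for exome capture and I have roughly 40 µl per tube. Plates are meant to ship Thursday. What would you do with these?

Trust the Qubit. The NanoDrop also counts RNA and other saliva carryover, and turbidity inflates it further. You have about 400 to 600 ng per tube, and need 12.5 ng/µl to reach 500 ng, so these are borderline.

I'd ask the core today whether they will take 200 to 300 ng, and in what volume. Many exome preps work well with 100 to 200 ng or less. If they switch protocols, have them use the same one for the whole study to avoid a batch effect.

Meanwhile, warm the tubes at 50°C for about an hour and mix gently, since saliva DNA often dissolves unevenly. Spin the cloudy ones at about 15,000 g for 10 minutes, transfer the clear supernatant, and repeat the Qubit on 2 µl. Ship the clear samples that meet the core's minimum. A 260/280 of 1.7 is fine for saliva.

Only bead clean those that stay cloudy, using 1.8 volumes of AMPure and eluting in about 25 µl, because you could lose a fifth or more. For any that fall short, extract leftover saliva or recollect, and send them later with a mix of cases and controls.

Put the Qubit values on the manifest and mark the samples as saliva, since some of that DNA will be bacterial.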